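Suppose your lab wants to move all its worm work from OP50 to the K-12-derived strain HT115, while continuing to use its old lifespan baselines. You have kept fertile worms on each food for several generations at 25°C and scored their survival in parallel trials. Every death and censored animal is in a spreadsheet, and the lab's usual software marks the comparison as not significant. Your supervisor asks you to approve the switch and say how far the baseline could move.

Withhold approval until you have run an early-weighted test and estimated the lifespan difference directly. Your software probably used logrank, which works best when the mortality ratio stays constant. At this temperature, food mainly changes deaths in roughly the first ten days of adulthood. Later deaths dilute or cancel that signal, so a baseline could move by around 15% without reaching significance.

Load R's survival package and run the generalized Wilcoxon test: `survdiff(Surv(day, dead) ~ food + strata(trial), data = baseline, rho = 1)`. This weights each death time by pooled survival. Report logrank beside it. Because you have already seen a result, label the addition post hoc and confirm it in a new trial with Wilcoxon prespecified.

Now, how far could the baseline move? Answer with the difference in Kaplan-Meier mean lifespan and its confidence interval. Neither a logrank p-value nor a single hazard ratio gives you that bound. If the interval includes a shift big enough to alter your lab's conclusions, you cannot treat the foods as interchangeable, and you should collect new baselines.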